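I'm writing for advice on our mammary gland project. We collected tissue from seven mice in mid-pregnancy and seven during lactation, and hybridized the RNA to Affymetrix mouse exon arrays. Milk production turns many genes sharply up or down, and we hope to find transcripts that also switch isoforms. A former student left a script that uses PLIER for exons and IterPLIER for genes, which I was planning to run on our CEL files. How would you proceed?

Exon array signals are built from probes, with a few combined for each exon and many more for each gene. IterPLIER keeps only the probes that best track the gene, and its fold changes usually exceed those PLIER gives for exons. Subtract one from the other, and genes induced in lactation will seem to skip exons while repressed genes seem to include them. I would therefore replace that part of the script.

1. Summarize core probesets and core meta-probesets with RMA, leaving the log2 values untransformed.
2. Count an exon as present at a stage when DABG gives p < 0.05 in at least four of the seven mice. Keep uniquely hybridizing exons present at either stage, in genes with at least half their exons present at each.
3. Compute exon minus gene for each mouse and test between stages. The difference in means is your splicing index.
4. Graph that index against gene log2 fold change. The cloud should be level, and a downward tilt warns that expression is leaking into your calls.
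5. Test promising switches by RT-PCR, since removing this bias does not guarantee any single event.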